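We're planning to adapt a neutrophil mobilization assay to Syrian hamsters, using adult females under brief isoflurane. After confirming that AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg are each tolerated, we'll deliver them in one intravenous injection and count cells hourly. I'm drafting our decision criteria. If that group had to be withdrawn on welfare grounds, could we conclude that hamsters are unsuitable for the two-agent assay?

Your design tests a pair of treatments at only one spacing, namely zero. Interactions between drugs can depend on order and delay, so a bad result under one timetable cannot condemn all the others, or show that the species is at fault.

You might therefore discard hamsters over a problem that mice can have too. Even wild-type mice can die rapidly when those doses of AMD3100 and intravenous CXCL1 coincide, although they have tolerated the same doses staggered. The reason is unknown, and the sparse evidence is mixed across labs. For hamsters, both the danger and the remedy are conjecture until checked.

I wouldn't spend animals on the combined injection. Once your single-agent checks are done, give a few hamsters AMD3100 and follow it with intravenous CXCL1 20 minutes later. Have humane endpoints approved first, and watch continuously, including through recovery from anaesthesia. If there is distress, stop and rethink dose, route and interval. If they stay well, compare baseline with counts at one, two and three hours. The mouse response of 10- to 14-fold is only a rough guide, so make your criterion good health on the staggered schedule, with counts above those from either agent alone.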